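A gene trap is meant to reveal genes by splicing their messages onto a fluorescent reporter. Researchers often retrieve those messages by targeting a stretch just ahead of the reporter. But cells can splice that stretch out, so an animal glows while the search finds nothing.

Influenza typing has a similar gap. Primers validated mainly on bird viruses can fail on virus-rich pig swabs, probably because they match swine lineages poorly. Both tests require a feature that some of their targets may lack.

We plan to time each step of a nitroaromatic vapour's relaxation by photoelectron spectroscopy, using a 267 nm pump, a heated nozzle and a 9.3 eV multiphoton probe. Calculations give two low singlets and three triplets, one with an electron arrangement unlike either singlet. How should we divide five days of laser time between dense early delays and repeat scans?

That schedule relies on one probe recognising every form of the molecule, and any form it misses will read as empty. The counterpart of a primer's binding site is a reachable state of the ion. Ionization usually takes the excited electron and preserves the hole it left. If the unusual triplet has a deep hole, its ion state may lie too high. It could then hold molecules for picoseconds unseen, while every repeat agreed on too fast a cascade. This explanation for missing steps is probable, though unproven.

Before allotting days, estimate each state's electron energy: the probe energy minus the gap from that state to its matching ion state, both at the excited state's geometry. If any value is negative or marginal, reserve time with an extreme-ultraviolet probe and examine high binding energies. Beforehand, run transient absorption, which needs no ionization, in an alkane with the same pump. Use its lifetimes as a rough guide to placing delays, cover the first several picoseconds well, and give the remaining time to repeats.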